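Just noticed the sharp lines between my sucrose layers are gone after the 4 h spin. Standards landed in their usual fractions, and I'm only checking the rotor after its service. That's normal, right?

Yes, that's normal. Sucrose diffuses across the interfaces from the moment you layer them, and four hours is plenty to blur the visible lines while leaving the overall density gradient intact.

Your standards landing in their usual fractions is the result that matters, since appreciable mixing or a wrong speed would have broadened or shifted them. Provided the run held speed and temperature without unusual vibration or leaks, log the check and put the rotor back into use.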